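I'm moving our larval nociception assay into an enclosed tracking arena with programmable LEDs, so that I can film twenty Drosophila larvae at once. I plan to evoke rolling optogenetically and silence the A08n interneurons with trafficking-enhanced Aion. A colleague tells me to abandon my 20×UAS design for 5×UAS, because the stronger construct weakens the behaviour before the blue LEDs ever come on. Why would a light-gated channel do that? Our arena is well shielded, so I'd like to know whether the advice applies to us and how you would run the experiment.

Your colleague is right. Expressed from 20×UAS in A08n, this opsin impairs larval nociceptive behaviour before activation, whereas 5×UAS supplies enough for blue light to inhibit the response. The evidence is one behavioural measure in that neuron pair.

The reason is unknown. The channel might conduct in darkness, the fusion protein might stress the cells, or stray light might open it. Shielding addresses only the last of these, while making less protein should help with all three. The choice of vector therefore matters most, even in your arena.

1. Use the 5×UAS vector pUAST-AttB to insert Aion-ts-mScarlet-ER at attP2.
2. Set up a control cross whose offspring lack only the Aion transgene. Raise both groups in darkness at 25 °C, with 5 mM all-trans-retinal in their yeast paste.
3. Load the arena under dim red light, and check that the LED program gives no blue flash at start-up.
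4. Make the first event a rolling test with no Aion activation. Film the controls on the same schedule. Without this trial, you could credit the blue light with a deficit that was already there.
5. Activate Aion, starting with 460 nm light at 0.08 mW/cm² for 30 s, measured at the arena floor. Evoke rolling again.
6. Reset the opsin with 595 nm light, starting at 7 mW/cm², and run a third test. Program 30 s of darkness between steps.
7. Code the videos so that whoever scores them or corrects the tracks is blind to genotype and condition.

Compare the two genotypes on the first trial. If the Aion larvae already roll less, a further cut in expression is the first thing to try. With 5×UAS, expect similar starting responses, and then report the fall from the first trial to the second as the effect of silencing.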